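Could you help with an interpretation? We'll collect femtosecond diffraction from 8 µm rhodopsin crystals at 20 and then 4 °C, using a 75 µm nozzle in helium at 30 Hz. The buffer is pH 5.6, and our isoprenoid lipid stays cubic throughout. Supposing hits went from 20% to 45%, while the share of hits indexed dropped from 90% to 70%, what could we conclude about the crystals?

Both percentages depend on how much material each shot samples, and nothing holds that constant in a free stream. Whenever the sampled volume grows, detections become commoner and so do coincidences, even with identical particles.

Your cold stream may well be thicker, so blaming cold damage could mean abandoning the more productive condition. Cooled cubic phase, probably through stiffening, can emerge wider and pile up under the pulses instead of breaking away. Hits can about double, with overlaps the likely reason that a smaller share index. Your figures would mean indexed frames rising from 18% to about 32%.

Before judging the crystals, calculate the expected single-crystal share of hits, −(1 − H)ln(1 − H)/H, where H is the hit fraction. At 45% it is 73%, so 70% requires no damage. Look for overlapping lattices in the unindexed hits, and compare merging statistics using equal numbers of patterns.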